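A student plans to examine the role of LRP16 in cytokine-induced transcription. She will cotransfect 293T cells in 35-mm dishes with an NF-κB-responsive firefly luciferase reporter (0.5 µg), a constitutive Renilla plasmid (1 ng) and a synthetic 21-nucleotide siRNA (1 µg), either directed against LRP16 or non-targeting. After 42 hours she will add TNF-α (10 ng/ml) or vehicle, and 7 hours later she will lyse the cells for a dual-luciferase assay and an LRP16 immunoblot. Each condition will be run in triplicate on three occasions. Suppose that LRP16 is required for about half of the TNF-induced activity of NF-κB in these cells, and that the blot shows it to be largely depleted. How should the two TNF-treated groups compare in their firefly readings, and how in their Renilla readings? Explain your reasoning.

I start with what each enzyme reports. Firefly accumulates when NF-κB drives transcription, while Renilla reflects transfection, cell number and general expression capacity. Forty-two hours allows depletion before stimulation, as the blot supports, and seven hours is ample for TNF to induce firefly. Because the siRNA and plasmids are delivered together, the cells producing light should also be those with the best knockdown.

Could the siRNA lower firefly nonspecifically, by suppressing protein synthesis or reducing p65 or p50? One microgram is about 75 pmol, or roughly 40 nM in an assumed 2 ml, which is an ordinary dose. A 21-nucleotide duplex is a poor activator of PKR, and the non-targeting control shares the transfection burden. General suppression would also lower Renilla and largely cancel in the ratio. A sequence-specific hit on p65 or p50 would escape that correction, but it would need to be substantial to rival a twofold effect, and nothing here suggests one. A second siRNA or rescue would settle attribution without altering my prediction.

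I also wonder whether Renilla is truly constitutive, since some viral promoters, especially CMV, respond to NF-κB. To hide the effect, Renilla would have to fall nearly as much as firefly. Such promoters have strong activity independent of NF-κB, and Renilla has been accumulating before TNF arrives, so I expect little distortion. Her vehicle wells will reveal any TNF response.

I therefore expect firefly in the TNF-treated LRP16 knockdown to be about half that in the TNF-treated control, while remaining well above vehicle. More exactly, the induced increment should roughly halve, with residual LRP16 or appreciable basal signal making the total drop a little smaller. Renilla should be about the same in both groups, so the firefly-to-Renilla ratio should also fall by about half.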